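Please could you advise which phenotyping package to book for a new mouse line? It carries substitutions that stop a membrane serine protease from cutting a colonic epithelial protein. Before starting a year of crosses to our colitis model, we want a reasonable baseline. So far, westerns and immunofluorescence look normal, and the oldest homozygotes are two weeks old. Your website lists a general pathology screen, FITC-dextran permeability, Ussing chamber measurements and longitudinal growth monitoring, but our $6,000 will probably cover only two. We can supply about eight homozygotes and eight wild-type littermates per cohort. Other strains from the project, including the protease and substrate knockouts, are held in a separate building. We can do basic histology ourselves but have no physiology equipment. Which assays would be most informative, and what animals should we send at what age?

I would book FITC-dextran permeability and Ussing chamber measurements, and include both knockouts. The likeliest consequence of blocking this cleavage is altered barrier function or ion transport, and you can cover growth and histology yourselves. Cleavage-site substitutions can also disable a protein despite normal westerns and staining.

Send eight homozygotes and eight wild-type littermates at 8 to 10 weeks if they stay healthy, or the age at which you will study colitis. Use several litters, balance the sexes, co-house the genotypes and allow two weeks to acclimatize. These numbers will detect only large differences, around 1.5 standard deviations.

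Add four to six of each knockout. Where their phenotypes differ, resembling the protease knockout suggests that normal cleavage is needed, while resembling the substrate knockout makes your line unsuitable for a rescue test. In that case, consider changing only the residue just before the cut, though that too may impair function. The knockouts need their own littermate controls, because microbiota differences between buildings can affect permeability. Ask about lifespan and health clearance now, and match ages across lines.

For the booking, I would request the following:

- Run 4 kDa FITC-dextran first, typically 600 mg/kg by gavage after a four-hour fast, with plasma collected at four hours. This also reflects small intestinal permeability, so it can miss a colonic defect.
- Use the same mice a week later for Ussing measurements on proximal and distal colon, including resistance, dextran flux, amiloride-sensitive current and forskolin responses. Serine proteases regulate ENaC, so the amiloride response is worth having. If money runs short, keep this assay.
- Have spare colon fixed and frozen for your own histology and blots, including unflushed pieces in Carnoy's fixative to preserve mucus.

Meanwhile, weigh the pups weekly, record survival, genotype ratios and stool consistency, and compare histology across all four genotypes at weaning. Diarrhea, poor growth or deaths would justify testing earlier and replacing FITC-dextran with pathology. Also confirm that the cleavage product is absent, ideally in inflamed tissue too, using protease knockout colon alongside, since another protease or a neighboring site may compensate.

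A normal baseline would not exclude a phenotype under injury, so consider a small DSS pilot, around 2% for five days followed by recovery, before committing to the crosses. Plan to score any rescue before the line's own defects appear.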